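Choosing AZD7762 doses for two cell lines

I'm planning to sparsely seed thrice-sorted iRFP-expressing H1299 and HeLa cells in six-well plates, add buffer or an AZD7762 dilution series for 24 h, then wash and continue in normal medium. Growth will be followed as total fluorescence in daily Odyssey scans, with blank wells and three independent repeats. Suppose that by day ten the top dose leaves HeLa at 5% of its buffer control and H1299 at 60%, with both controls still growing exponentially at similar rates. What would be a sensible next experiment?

Consider what one of these cells goes through. Within minutes to hours of dosing, CHK1 inhibition raises CDK activity, extra replication origins fire, and a sensitive cell accumulates damage or enters mitosis too early. In 24 hours most cells of either line will pass through S phase, and similar control growth rates make unequal opportunity for damage an unlikely explanation. After washout, the cell dies, arrests or recovers, so day ten mainly measures the descendants of those that recovered.

A cell held in mitosis is rounded and loosely attached, so your wash could remove it and exaggerate HeLa's sensitivity. To create a twelvefold gap, however, the wash would have to remove over 90% of otherwise viable HeLa cells while sparing H1299. That is unlikely with gentle handling, and many cells stuck in an abnormal mitosis would die anyway.

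An arrested cell may also enlarge and keep accumulating iRFP, making fluorescence overstate cell number. That could matter in the first few days, but nine days of expansion by dividing cells should swamp it. Since the controls remain exponential, crowding is not compressing the comparison either. HeLa really does look more sensitive to this pulse.

What the endpoint leaves open is how the loss arose. With a doubling time of roughly a day, 5% could mean one cell in twenty surviving or a delay of about four days, whereas 60% represents less than one lost doubling.

I would next run a finer dose series around each line's transition, extending upwards for H1299, and count colonies alongside fluorescence. Use your daily curves to choose one shared discriminating dose and one roughly half-inhibitory dose per line. At those doses, image cells through treatment and washout to distinguish death from delay, and blot for CHK1 phospho-Ser296 and γH2AX. That will show whether H1299 experiences less CHK1 inhibition or tolerates it better.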